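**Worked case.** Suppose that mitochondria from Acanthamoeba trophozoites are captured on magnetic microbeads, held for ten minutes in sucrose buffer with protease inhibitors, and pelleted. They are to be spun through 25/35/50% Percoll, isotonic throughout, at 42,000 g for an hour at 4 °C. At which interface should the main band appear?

**Solution.** Osmotic shrinkage is a common concern in gradients, but every layer here is isotonic.

An incubation just before a density separation raises another question, since particles that lose light attachments can sink further. Brief proteinase K treatment sends intact Acanthamoeba mitochondria down to 35%/50%, probably by cutting the proteins that hold buoyant fragments of other organelles. That requires digestion, however, and this incubation supplies only buffer and inhibitors.

These are therefore untreated mitochondria, which band at 25%/35% whether or not they were isolated on microbeads. Collect there as usual. Puncture the tube wall, withdraw about 2 mL, dilute it with 12 mL of isotonic buffer, and recover the mitochondria at 15,000 g for 10 minutes.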